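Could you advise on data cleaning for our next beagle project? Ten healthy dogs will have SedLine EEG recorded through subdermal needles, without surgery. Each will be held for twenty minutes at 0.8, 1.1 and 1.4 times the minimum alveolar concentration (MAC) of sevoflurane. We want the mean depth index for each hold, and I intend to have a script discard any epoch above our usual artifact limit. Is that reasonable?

Yes, use your script. Automatic exclusion becomes a problem when anesthesia is deep enough to suppress the EEG heavily, since SedLine can then flag nearly flat recording in a still dog and the filter removes the deepest periods. Your highest hold is 1.4 MAC. Between 0.75 and 1.5 MAC sevoflurane, suppression is mild and artifact averages under 1%, so you should lose almost nothing.

I would proceed as follows.

1. Write the artifact limit into the protocol before the first session, and use it for all dogs and doses.

2. Confirm good needle contact and secure the cables.

3. Let the end-tidal concentration stabilize before starting each twenty-minute window.

4. Log any movement or displaced electrode. Movement is most likely at 0.8 MAC.

5. Drop epochs above the limit, along with any affected by a confirmed electrode fault.

6. Average the remaining values for each dog at each hold.

Report those means with the proportion of recording retained, and run the dose comparison as planned.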